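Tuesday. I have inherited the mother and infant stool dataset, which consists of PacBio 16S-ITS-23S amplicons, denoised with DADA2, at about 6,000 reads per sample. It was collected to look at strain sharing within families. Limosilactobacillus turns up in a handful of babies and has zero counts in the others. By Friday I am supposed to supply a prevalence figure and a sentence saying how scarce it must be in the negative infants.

My instinct is 3/6,000, or 0.05%. But that assumes this genus is recovered as well as everything else. The bound is really 3/(N × r), and I have no measurement of relative recovery, r. This kind of sequencing can lose a genus sitting at 10% or more, so padding the figure won't rescue it. Do the positive babies help? No, because their strains may behave differently.

What I need most is V3–V4 sequencing of the same extracts, with known positives and extraction blanks. Wherever the genus clearly exceeds the blanks, I'll call our zero false. Elsewhere I can quote that assay's validated limit as a share of 16S copies.

Today I can classify the unfiltered reads and search unassigned variants and related genera, though that won't reveal failed amplification. Reports from other groups are mixed, so I should also put a mock of infant gut strains through our whole workflow.

If nothing is back by Friday, I'll give prevalence as a minimum and write: "Not detected at about 6,000 reads, which does not establish absence or low abundance."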